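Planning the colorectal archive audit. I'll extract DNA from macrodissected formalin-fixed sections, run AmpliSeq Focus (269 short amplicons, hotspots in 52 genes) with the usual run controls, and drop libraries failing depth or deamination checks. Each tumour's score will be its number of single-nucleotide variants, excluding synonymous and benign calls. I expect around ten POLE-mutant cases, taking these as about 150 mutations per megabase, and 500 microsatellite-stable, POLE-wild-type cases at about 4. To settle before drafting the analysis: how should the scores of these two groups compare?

These 269 short amplicons cover only roughly 0.03 Mb, concentrated on driver hotspots. Is that too little to register burden? At 150 mutations per megabase, I expect roughly four or five per tumour, or about three after filtering, against roughly 0.1 at 4 per megabase. Selected drivers such as KRAS and PIK3CA add one or so to both groups, which compresses the ratio but preserves the gap.

POLE-mutant tumours should therefore score clearly higher, roughly three to six against mostly zero to two. Counting noise will make some individual scores overlap, but ten cases against 500 should be enough to show a difference this large.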